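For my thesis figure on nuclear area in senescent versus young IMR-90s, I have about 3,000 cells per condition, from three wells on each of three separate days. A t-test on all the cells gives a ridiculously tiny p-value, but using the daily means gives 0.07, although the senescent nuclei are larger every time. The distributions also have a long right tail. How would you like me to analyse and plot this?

I'd use a paired t-test on log areas, with day as the replicate (n = 3). Testing all the cells treats them as independent, hence the tiny p-value.

1. Log-transform each area to handle the tail, then average within wells and across each day's wells.
2. Pair the conditions by day. If your 0.07 was unpaired, this may lower it by removing shared daily variation.
3. Back-transform the mean difference and its 95% confidence interval to report a fold change.
4. Draw a SuperPlot, with pale violins of the cells on a log axis and daily geometric means on top, joined in pairs.

If p stays near 0.07, report it with the fold change and say that all three experiments agreed. For firmer evidence, add a number of days fixed in advance, since more cells will barely help.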